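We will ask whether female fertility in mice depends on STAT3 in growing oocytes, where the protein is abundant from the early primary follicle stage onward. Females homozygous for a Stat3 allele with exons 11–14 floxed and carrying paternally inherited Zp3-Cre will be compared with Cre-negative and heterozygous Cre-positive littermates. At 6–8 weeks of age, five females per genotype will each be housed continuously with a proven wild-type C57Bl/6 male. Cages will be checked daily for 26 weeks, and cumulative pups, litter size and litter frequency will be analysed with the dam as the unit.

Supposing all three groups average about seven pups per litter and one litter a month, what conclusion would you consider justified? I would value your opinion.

The justified conclusion is that STAT3 expression in growing oocytes is not required for broadly normal female fertility under these breeding conditions, with deletion confirmed in the routine way. Genotyping the pups does this conveniently, since essentially all should inherit a recombined allele from a homozygous Cre-positive mother.

The main question for a negative result is whether protein made before deletion could carry the oocyte through. Zp3-Cre becomes active as growth begins, around the primary follicle stage, so some STAT3 will already be present. However, the oocyte then grows for roughly two to three weeks or more and increases in volume by something like fiftyfold to a hundredfold. Even perfectly stable protein would be diluted to a few percent of its starting concentration, and ordinary turnover would lower it further. Residual transcripts would have to sustain substantial synthesis throughout that period, despite being made when the cell was tiny. Carryover is therefore an unlikely explanation for wholly normal breeding.

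The comparisons are appropriate. Paternal inheritance of Cre avoids recombination in the previous generation's oocytes, the heterozygous group covers effects of Cre itself, and the dam is the correct unit. Seven pups a month is ordinary performance for this background, and about six litters per female would readily expose sterility, marked subfertility or an early decline. Five dams per group could miss a difference of roughly one pup per litter, so give confidence intervals alongside the means.

The finding applies from the onset of oocyte growth, since primordial oocytes retain the gene and the embryos receive a functional paternal copy. I would write that deleting Stat3 from growing oocytes had no detectable effect on litter size, litter frequency or cumulative pup output over 26 weeks.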